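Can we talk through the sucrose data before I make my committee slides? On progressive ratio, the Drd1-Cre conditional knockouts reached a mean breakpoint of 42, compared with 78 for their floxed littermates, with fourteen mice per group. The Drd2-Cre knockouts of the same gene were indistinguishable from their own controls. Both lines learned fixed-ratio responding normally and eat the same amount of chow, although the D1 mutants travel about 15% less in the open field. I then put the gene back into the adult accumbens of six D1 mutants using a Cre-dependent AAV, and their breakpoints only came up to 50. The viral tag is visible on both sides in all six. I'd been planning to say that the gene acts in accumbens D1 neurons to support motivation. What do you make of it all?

Your data support a requirement for the gene in Drd1-Cre-lineage cells for normal progressive ratio performance, but they don't yet place it in the accumbens, or in D1 neurons alone. The rescue recovered only 8 of 36 points, which with six mice may be no recovery at all.

My first bet is that the gene matters elsewhere, since Drd1-Cre also deletes in dorsal striatum and some cortex. Next is a developmental requirement that adult replacement cannot repair. Third is inadequate rescue, because a visible tag doesn't establish coverage, dose or function. Fourth, GENSAT Drd1-Cre can remove the transcript from most shell D2 neurons too, possibly through developmental recombination. Your virus would miss those cells, and the normal D2 knockouts don't exclude an effect of combined loss.

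Start with your existing sections, quantifying the fraction of D1 cells transduced in core and shell against each mouse's breakpoint. D2 loss may not occur with your allele, so probe the deleted exons alongside Drd1 and Drd2. Compare both populations with Cre-negative littermates and, if available, a germline null for background.

The most informative new experiment is AAV-Cre versus GFP in the accumbens of adult floxed mice, ideally with a dorsal striatal group. It isn't D1-specific, so if your D1 mutants show D2 loss, you'll also need deletion restricted to adult D1 cells. If neither site reproduces the deficit, development or a distributed requirement becomes likelier. Any repeat rescue needs control-virus mutants and roughly fourteen per group.

Expect a question about the reduced locomotion, since normal fixed-ratio learning doesn't exclude difficulty sustaining fast pressing. Check inter-press intervals and reward collection latencies in your existing files, and add sucrose preference.

I'd title the slide "Deletion with Drd1-Cre reduces effortful responding for sucrose" and show the rescue as inconclusive, with individual animals plotted.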